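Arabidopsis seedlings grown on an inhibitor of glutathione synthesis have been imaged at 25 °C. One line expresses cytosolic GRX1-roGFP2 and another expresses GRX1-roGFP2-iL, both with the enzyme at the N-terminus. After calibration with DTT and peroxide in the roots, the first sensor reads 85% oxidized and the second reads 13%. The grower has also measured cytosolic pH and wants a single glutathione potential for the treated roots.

Assign each fusion its own midpoint first: about −290 mV for GRX1-roGFP2 and about −243 mV for GRX1-roGFP2-iL. The reason follows from how the readings arise.

Glutathione exchanges electrons with the sensor until their potentials match. The oxidized fraction f then obeys f/(1 − f) = exp[(E − E°′)/12.85] at pH 7, with potentials in mV. Fluorescence therefore reveals only the distance from the midpoint, and any error in E°′ passes wholly into E. Glutaredoxin's activity merely hastens equilibration, but its attachment makes a different protein, whose disulfide can differ in stability.

Inverting gives E = E°′ + 12.85 ln[f/(1 − f)]. The first line yields −290 + 22 = −268 mV, and the second yields −243 − 24 = −267 mV. Subtract 59.16 × (pH − 7) from each, and report the midpoints and pH. Free roGFP2's customary −280 mV would have put the first at −258 mV, creating an apparent disagreement.

These midpoints rest on limited evidence, and the small iL shift is especially uncertain. To verify them, titrate free and fused proteins together, using DTT buffers for roGFP2 and dihydrolipoate/lipoate for roGFP2-iL.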